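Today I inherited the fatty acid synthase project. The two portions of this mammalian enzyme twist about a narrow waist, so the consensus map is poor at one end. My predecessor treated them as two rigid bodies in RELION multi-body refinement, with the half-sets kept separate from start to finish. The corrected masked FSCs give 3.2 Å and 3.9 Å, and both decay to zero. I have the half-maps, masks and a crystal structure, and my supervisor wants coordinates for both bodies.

I should build directly into each body's map and accept the corrected masked resolutions in the ordinary way.

The improvement in a moving region did make me think for a moment. With a learned deformation model such as 3D Flex, both half-maps depend on the same fitted model. They can acquire correlated noise that shows in the unmasked FSC while the tightly masked curve looks fine. In that event I'd keep the flexible map for coarse fitting of mobile parts and refine against a conventional one. But these bodies were aligned rigidly, each half-set against its own references. There is no shared deformation model, and these are effectively conventional focused maps already.

So the work is routine. First I'll postprocess each pair of unfiltered half-maps with its soft mask, reading the corrected FSC at 0.143 so that my files match the quoted numbers. Then I'll estimate local resolution and sharpen each body separately, since one setting is unlikely to suit both.

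Next I'll split the crystal structure at the waist, dock the domains and adjust them by hand. I'll run real-space refinement for each body at its own resolution, with geometry and secondary-structure restraints. The better body should show many side chains. In the weaker one, I'll lean more on the crystal structure and interpret only what I can see.

I need to be modest about the waist, because density near body boundaries is often blurred. If I join the models for a figure, I'll say that it represents one arrangement from a range of orientations.

Finally, I'll check clashes, backbone geometry and rotamers, and calculate a model-map FSC for each body. The deposition will include each map with its half-maps, mask and standard FSC curves. I can start docking this afternoon.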